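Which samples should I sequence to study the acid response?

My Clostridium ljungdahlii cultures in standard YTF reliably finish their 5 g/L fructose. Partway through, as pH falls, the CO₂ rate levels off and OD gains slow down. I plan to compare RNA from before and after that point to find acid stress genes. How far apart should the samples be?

That comparison may mainly reveal iron starvation. Unsupplemented YTF runs out of iron for this species, leaving cells fermenting steadily and costing over a third of their biomass.

Before sequencing, grow parallel cultures from the same inoculum, giving half of them 20 µM iron(II) as 8 mg/L ammonium iron(II) sulfate hexahydrate. If their rate keeps rising until the fructose is gone, iron shortage explains your transition. The dose is not established across lots, so titrate if needed. Then study acid by varying pH deliberately, with sufficient, identical iron in every culture.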